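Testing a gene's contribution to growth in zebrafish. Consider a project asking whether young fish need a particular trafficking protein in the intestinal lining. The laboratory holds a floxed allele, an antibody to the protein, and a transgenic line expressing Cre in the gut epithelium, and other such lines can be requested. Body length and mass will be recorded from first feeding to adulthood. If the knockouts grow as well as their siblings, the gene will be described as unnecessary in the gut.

Use a Cre line that staining shows deletes the gene throughout the gut epithelium. Taking whichever line is in the facility risks a false negative, because a fish recorded as a knockout may still make the protein in part of its intestine.

The effect is known from mice. Removing Lsd1 from the whole intestinal epithelium with Villin-Cre JAX 021504 causes poor weight gain and, in most animals, diarrhea. A different Villin-Cre line can leave patches undeleted, and those mice appear healthy when unchallenged.

Why should they stay well? Probably the crypts that escape deletion supply enough normal epithelium to compensate, although genetic background or housing could also account for the contrast. The decision does not depend on settling this, since an animal that retains the gene in part of a tissue cannot demonstrate that the whole tissue can do without it. That reasoning holds in zebrafish, even though the mouse finding does not tell us whether patches would hide a growth defect there.

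First, identify each candidate driver by its allele designation before setting up the main crosses.

Second, section knockouts and Cre-negative siblings, and stain the anterior, middle and posterior intestine for the protein. Search along the epithelium for positive patches. A deletion PCR band is no substitute, as it appears whenever some cells have recombined.

Third, match the claim to the staining. Normal growth in patchy fish shows only that partial loss is tolerated.

Fourth, because results differ between labs, check the drivers in your own facility. Rear small groups made with the resident line and a fully deleting line side by side, each with sibling controls, and compare length and mass. A deficit with only one line means that the driver matters, whatever the cause.

Then base the growth study on fish whose gut epithelium is negative from end to end.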